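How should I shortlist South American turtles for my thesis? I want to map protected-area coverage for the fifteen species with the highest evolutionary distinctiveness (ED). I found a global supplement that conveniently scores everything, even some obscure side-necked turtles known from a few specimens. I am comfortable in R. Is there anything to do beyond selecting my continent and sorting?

Yes, find out how those obscure turtles got their numbers. If they weren't in the phylogeny, their scores were imputed, and you shouldn't treat them as interchangeable with the rest. An incomplete tree can give good values for the species it includes. For the others, borrowing a genus or family average typically adds something like 40%, whereas dividing up relatives' existing ED cuts off a third to a half. Hybrids do better on average, but can still leave turtles looking too distinct.

Start by adding a column for each score's origin and method. Count the imputed species in or close to your fifteen, and consider whether any much lower ones could be underrated. If none is a plausible contender, go ahead and sort.

Otherwise, download the best-sampled dated tree of all turtles. Use PASTIS and MrBayes with a pure-birth prior to generate complete trees, locking the molecular topology and keeping each added species inside its genus or family. Choose your taxonomy carefully, as excessive splitting reduces ED.

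For each tree, call `picante::evol.distinct` with `type = "fair.proportion"`. It divides every branch equally among its descendant species and totals each species' shares. Rank the medians, and only then select South America, since relatives elsewhere share those branches. Report the fraction of trees in which each species makes your fifteen.

The evidence for turtles is thin and labs don't all agree, so check for yourself. Put old scores on the y axis and new ones on the x axis, colour by method, and get each group's median log(old/new). Positive means inflated. Look at clades individually too, as some may be underrated. If even tree-derived points leave the diagonal, examine dates and sampling.

If you can't run this, rank the tree-derived scores and seek independent evidence for the remainder. A turtle that diverged from its nearest living relative longer ago than your cutoff ED belongs in, whatever its imputed score. Call it unresolved if nothing settles the matter.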